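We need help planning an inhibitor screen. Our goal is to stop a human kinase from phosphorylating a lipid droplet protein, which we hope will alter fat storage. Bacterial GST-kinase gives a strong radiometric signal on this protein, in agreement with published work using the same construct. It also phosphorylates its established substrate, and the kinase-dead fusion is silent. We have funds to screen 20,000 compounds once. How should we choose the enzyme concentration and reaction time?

Your data and the published work all rest on one GST construct. A GST-kinase preparation can phosphorylate something the free kinase does not, so you could spend the budget blocking a reaction peculiar to your reagent. Normal activity on the established substrate cannot exclude this, and a dead mutant is silent either way. The mechanism is unresolved and the evidence is limited to one kinase, but test yours before optimising plates.

1. Start with the decisive material: one lot, half cleaved and half mock-treated. Clear the released GST and protease, and use a stained gel to verify complete cutting without degradation.
2. Obtain the kinase with a small tag as well, preferably including a lot from insect or mammalian cells.
3. Measure all versions against both proteins in one session, keeping molarities, incubation and counting times equal. Include the dead mutant.
4. Run enzyme dilutions. Where the response is linear, subtract blanks and divide droplet protein counts by established substrate counts. This quotient distinguishes a change in specificity from a weaker lot.
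5. Benchmark against a dilution series of any kinase already known to modify that site, and try the protein in its native setting on droplets.

Similar quotients, with an inactive mutant, support direct phosphorylation in vitro. Note the relative efficiency, then screen with cleaved enzyme at the lowest concentration and a reaction time that give a robust, linear signal.

Loss of both signals suggests that processing harmed the enzyme, so prepare it again. Loss of only the droplet protein signal means the activity depends on the tagged preparation, and you should postpone the screen. A phosphospecific antibody might still detect weak activity, but that would not validate the fusion's strong signal.

Even after a favourable result, a connection to fat storage needs evidence from cells.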